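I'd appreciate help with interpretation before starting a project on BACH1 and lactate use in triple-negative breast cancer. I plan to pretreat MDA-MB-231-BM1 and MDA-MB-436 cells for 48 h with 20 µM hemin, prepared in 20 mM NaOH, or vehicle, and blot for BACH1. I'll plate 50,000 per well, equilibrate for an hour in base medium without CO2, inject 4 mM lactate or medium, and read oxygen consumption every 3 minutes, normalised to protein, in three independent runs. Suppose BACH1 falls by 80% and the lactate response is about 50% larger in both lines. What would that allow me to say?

The main thing to weigh is that hemin is also a nutrient and redox-active compound, whereas inference from a drug assumes selectivity. It could supply heme to cytochromes or act on other heme sensors. To explain your result through heme supply, though, both lines would need to be appreciably heme-limited, which is not especially likely in growing cells that make their own. Oxidative injury would more likely depress respiration. BACH1 is a direct heme sensor that restrains mitochondrial gene expression in these cancers, so an 80% loss over 48 hours is the more economical explanation, although both lines would share any off-target action.

Flux assays also rely on the injection leaving pH essentially unchanged, and base medium is weakly buffered. Sodium lactate at pH 7.4 meets that requirement. The pretreatment NaOH is diluted, matched by vehicle and washed away.

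You could say that hemin depletes BACH1 and increases lactate-stimulated oxygen consumption by about half in two lines, supporting the idea that BACH1 restrains lactate use. Report the absolute increase over medium-injected wells. To claim that the effect requires BACH1 loss, show that knockdown mimics it and heme-insensitive BACH1 blunts it. Carbon-13 tracing would confirm that the lactate itself is oxidised.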